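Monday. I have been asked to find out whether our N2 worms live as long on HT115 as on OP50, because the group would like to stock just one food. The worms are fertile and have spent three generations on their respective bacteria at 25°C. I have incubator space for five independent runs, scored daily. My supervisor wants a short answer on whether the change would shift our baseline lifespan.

Before scoring anything, I must name the generalized Wilcoxon test as primary. At this temperature, food mostly affects deaths before about day 10, and the curves later meet or cross. My usual logrank test lets those late deaths wash out the gap, so it could miss a mean difference of around 15%.

I'll run the foods side by side and use `survdiff(Surv(day, dead) ~ food + strata(run), data = worms, rho = 1)`, which weights each death time by pooled survival. I'll also report logrank (`rho = 0`), without swapping to whichever looks better.

My supervisor's answer has to come from the difference in Kaplan-Meier mean lifespan and its confidence interval. I can't turn a large logrank p-value or a hazard ratio into "less than a day's difference." I'll include the age at 75% mortality too.

To verify timing, I'll average −ln(1 − deaths/number at risk) across runs and plot it by day on a log axis. If an early advantage keeps recurring, I'll call it reduced early mortality and make no claim about aging rate.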